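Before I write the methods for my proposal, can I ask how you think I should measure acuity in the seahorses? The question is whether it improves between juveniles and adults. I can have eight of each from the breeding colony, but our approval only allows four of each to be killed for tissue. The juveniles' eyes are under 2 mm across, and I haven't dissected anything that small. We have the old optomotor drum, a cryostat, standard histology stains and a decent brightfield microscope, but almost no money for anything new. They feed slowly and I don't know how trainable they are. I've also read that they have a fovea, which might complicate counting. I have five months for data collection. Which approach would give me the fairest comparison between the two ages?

I'd test all sixteen in the optomotor drum, then section the eyes of four per age. The drum needs no training and gives you the larger sample, while sections show the fovea and spare you a tiny whole-mount dissection.

1. Spend the first month piloting. Print gratings spanning roughly 0.1 to 5 cycles per degree, plus a grey control of matched brightness. Provide a holdfast in a small central chamber, and film eye movements from above, since seahorses may track without swimming.
2. Keep lighting, viewing distance and speed constant, starting near 10 degrees per second. Run about six 30-second trials per grating over several days, randomising order and direction. Score blind, and define threshold beforehand, for example as tracking in half the trials.
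3. For histology, measure eye and lens diameter, nick the cornea, and fix in 4% PFA overnight. Leave juvenile eyes in the head for easier handling, decalcifying in EDTA if needed. Cryoprotect in 30% sucrose, cut serial 10 to 12 µm sections and stain with cresyl violet. Practise on natural deaths from the colony.
4. Measure foveal cone spacing, because ganglion cells are displaced from the pit. Cut one eye radially to locate the fovea and the other tangentially to see the mosaic. Estimate focal length as 2.55 times lens radius, and acuity as retinal distance per degree divided by twice the cone row spacing. Process both ages together and check shrinkage in each.

The drum mainly tests wide-field motion vision, so expect lower values than the foveal estimate and compare ages within each method. Use the animal as your replicate. Four per age will reveal only a large difference, so present the anatomy as supporting evidence.

If they won't track in the pilot, film reaction distances to prey of measured size and calculate the visual angle. That suits slow feeders, although it also reflects motivation and contrast. I wouldn't risk your five months on discrimination training.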